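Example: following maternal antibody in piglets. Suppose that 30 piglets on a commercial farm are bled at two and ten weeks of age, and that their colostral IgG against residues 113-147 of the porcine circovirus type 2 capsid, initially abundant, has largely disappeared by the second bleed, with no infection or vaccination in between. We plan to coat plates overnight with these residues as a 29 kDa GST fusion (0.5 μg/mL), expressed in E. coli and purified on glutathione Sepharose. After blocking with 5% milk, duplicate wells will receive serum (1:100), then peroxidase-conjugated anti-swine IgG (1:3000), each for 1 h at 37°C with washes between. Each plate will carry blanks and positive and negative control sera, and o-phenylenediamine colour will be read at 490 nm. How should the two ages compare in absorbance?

I start with what generates the colour: any pig IgG that stays in the well. If I ended up with a misleading age comparison despite good blanks and control sera, the likeliest blind spot would be the coating, because those controls cannot tell me which component each piglet's antibodies recognise.

About 26 kDa of the 29 kDa fusion is GST, so could I be measuring antibodies to the tag? The usual tag comes from Schistosoma japonicum, which commercially housed pigs are unlikely to encounter, and nothing here suggests immunisation with a GST fusion. Its share of the mass matters little without antibodies against it. To erase the expected decline, anti-GST binding would have to rise by ten weeks enough to replace an initially abundant antiviral signal across much of the group. An occasional reactive serum is plausible, but I see no stimulus for such a general rise.

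I also consider co-purified E. coli proteins, since piglets certainly make antibodies to their gut bacteria. However, these should be a small fraction of an affinity-purified preparation coated at only 0.5 μg/mL, and the serum is diluted 1:100. They could lift the background somewhat, but are unlikely to rival abundant antibody against the intended antigen. A few wells coated with similarly purified GST would help assess both backgrounds, although the prediction does not depend on them.

I therefore expect clearly higher absorbance at 490 nm at two weeks, falling towards the negative control by ten weeks in most piglets. Colostral IgG is readily detected by the anti-swine conjugate, and eight weeks of breakdown and dilution through growth will remove most of that signal. Piglets that began with the most antibody may remain weakly positive, and strong early samples may saturate, so the absorbance ratio need not equal the fall in titre.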